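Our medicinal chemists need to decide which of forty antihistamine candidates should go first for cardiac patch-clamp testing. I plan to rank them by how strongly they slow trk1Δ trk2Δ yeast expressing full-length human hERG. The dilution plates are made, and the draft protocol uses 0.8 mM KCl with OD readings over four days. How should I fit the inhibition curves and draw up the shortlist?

Fix the medium before fitting anything. At 0.8 mM, hERG is unlikely to support any growth for a blocker to inhibit, so your ranking would be meaningless. Expect rescue nearer 5–10 mM KCl. Without compounds, compare hERG and empty vector over 0–100 mM, including 5, 7.5 and 10, and screen just below the level that lets the vector grow. Fit loss of hERG's growth-rate advantage against dose, with parallel 100 mM wells to flag general toxicity. Not every lab gets the same rescue, so verify yours, and test a known blocker before trusting the shortlist.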